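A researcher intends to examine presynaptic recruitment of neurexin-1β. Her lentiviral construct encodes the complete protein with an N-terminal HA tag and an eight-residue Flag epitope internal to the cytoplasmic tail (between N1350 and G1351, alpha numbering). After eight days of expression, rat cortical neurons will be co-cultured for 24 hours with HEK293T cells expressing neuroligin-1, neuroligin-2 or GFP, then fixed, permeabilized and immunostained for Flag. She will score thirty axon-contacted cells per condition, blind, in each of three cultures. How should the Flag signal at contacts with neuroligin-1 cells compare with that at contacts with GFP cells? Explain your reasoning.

Let's follow the Flag epitope. It is made as part of neurexin-1β, travels down the axon and reaches the surface facing the cytoplasm. Where the axon touches a neuroligin-1 cell, extracellular binding traps neurexin and concentrates its tail with it. Fixation holds it there, and permeabilization lets our antibody in. A GFP cell offers no such trap.

Could we lose the protein on the way because the insertion disrupts trafficking? Export depends on the tail, particularly the PDZ-binding motif at the extreme C-terminus. An internal eight-residue tag leaves that end free and the neuroligin-binding domain intact. To erase the contrast, it would have to keep most of the protein off the axonal surface, which is unlikely. A modest expression change would affect both conditions alike, and surface HA staining lets us confirm delivery.

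Could Flag then part company with the ectodomain? Neurexins can be shed and cleaved by γ-secretase, releasing the tail. But cleavage would have to outrun the continuing capture of intact molecules, and neuroligin contacts normally sustain neurexin clusters. Released tails and protein in transport vesicles should mostly add background, reducing our fold enrichment without removing it.

So we expect clearly stronger, clustered Flag staining at neuroligin-1 contacts, against diffuse axonal staining and occasional puncta at GFP contacts. Neuroligin-2 should recruit it too. We can reasonably read that enrichment as recruitment of the tagged neurexin-1β.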